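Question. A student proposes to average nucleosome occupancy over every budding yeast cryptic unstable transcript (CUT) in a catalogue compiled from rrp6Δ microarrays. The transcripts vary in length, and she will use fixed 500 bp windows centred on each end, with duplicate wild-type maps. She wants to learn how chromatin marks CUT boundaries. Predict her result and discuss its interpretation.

Model answer. Stretching transcripts to a common length could distort nucleosome spacing, but her fixed windows avoid that.

The weaker assumption is that everything sharing a name can share a mean. Where components differ, combining them makes a marked but restricted feature seem mild and widespread. Thus a plant's overall disease rating can record slight protection when a resistance gene has nearly abolished yellowing and left curling alone.

Her components are entries that do and don't meet the definition of a CUT. She should see clear 5′ depletion and a modest 3′ dip, and might infer that CUTs are open at both boundaries. Yet the dip derives largely from entries unconfirmed by RNA-seq, about one in five. The probable explanation is that some are stable transcripts, which do have 3′ depletion.

She should establish which entries really accumulate before interpreting their average. That takes replicated, strand-specific RNA-seq of wild-type and rrp6Δ cells under her conditions, with roughly twofold sustained elevation counting as confirmation. She should then plot confirmed and unconfirmed entries separately, alongside stable transcripts, and assign a boundary feature to CUTs only if it persists in the confirmed group.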